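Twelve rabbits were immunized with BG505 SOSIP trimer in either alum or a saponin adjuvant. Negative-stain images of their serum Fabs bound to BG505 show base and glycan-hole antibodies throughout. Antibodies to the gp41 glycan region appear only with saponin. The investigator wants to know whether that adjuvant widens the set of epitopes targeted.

An epitope gets scored when antibodies exist and enough intact complexes carry them to form a class. A blank can mean that either condition failed. Every alum rabbit was read on BG505, so their blanks could share one cause.

On BG505, plentiful strain-specific Fabs may overshadow scarce gp41 Fabs. A related trimer could shed the former and retain the latter, while missing genuine strain-specific responses. Each probe thus supplies a partial list, and their union is the best available minimum.

Accordingly, select a stable, native-like heterologous trimer that conserves the gp41 site and binds these sera. For every rabbit, incubate 15 µg of each trimer separately with 0.5–1 mg Fab overnight, run size exclusion and image similar particle numbers. Score epitopes and disassembly, then compare adjuvants per probe and on each rabbit's combined list.

This explanation is plausible but untested, so repeat the BG505 complexes to gauge sampling variation. Check remaining gp41 blanks by competition, and call them "not detected with these probes."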